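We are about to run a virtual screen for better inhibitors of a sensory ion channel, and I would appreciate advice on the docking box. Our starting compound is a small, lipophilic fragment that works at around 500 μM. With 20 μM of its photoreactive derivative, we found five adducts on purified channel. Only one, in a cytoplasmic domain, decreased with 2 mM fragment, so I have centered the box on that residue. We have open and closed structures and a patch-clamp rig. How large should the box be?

Choosing the only competed residue is customary, but with such a weak fragment it could send your whole screen to the wrong pocket. The share of labeling that survives competition is (1 + P/Kp)/(1 + P/Kp + L/KL), with P and L the free probe and fragment concentrations and Kp and KL their dissociation constants. Supposing constants of 2 and 500 μM, your conditions would give just 27% protection at a true site. Both compounds might also fit together. Settle the location before the size.

First, recover all five adducts, and note stretches without peptide coverage as untested. Quantify each as labeled area over labeled plus unlabeled area.

Second, run 3, 10, 30 and 100 μM probe. Look for early labeling that flattens out. Proportional growth suggests weak or nonspecific association, and signal height depends too much on local chemistry to rank by.

Third, repeat competition in replicate at low probe, taking resistant sites down to the lowest concentration you can quantify.

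Fourth, sort the candidates. Protected, early-labeling sites lead. Reproducible, early-labeling sites without protection follow, and move forward if your structures, simulations or recordings support a pocket. Sites that never saturate or need high concentrations trail. If a channel lacking the cytoplasmic domain is still inhibited normally, demote your current favorite. Confirm that any established site survives this sorting.

Fifth, dock fragment and probe in the state the fragment stabilizes. The pocket may be 5–11 Å from the labeled residue, or one or two helical turns.

Sixth, mutate each leading pocket's lining and record baseline gating and inhibition. Leftover inhibition should send you back to the unprotected candidates. Keep calling those unresolved until tested, because evidence on missed sites is thin and some will bind only the probe.

Finally, draw the box around the pocket your mutations validate, with room for the larger compounds in your library.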